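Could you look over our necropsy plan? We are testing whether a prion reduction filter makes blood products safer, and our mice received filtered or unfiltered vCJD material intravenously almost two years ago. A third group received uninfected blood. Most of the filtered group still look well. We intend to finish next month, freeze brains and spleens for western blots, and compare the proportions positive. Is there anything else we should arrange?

Collect the entire spinal cord with dorsal roots from every mouse, however well it looks. Blood recipients can carry abnormal prion protein (PrP) visible only in immunostained cord, or have transmissible disease with none detectable. A filter that shifted disease towards these forms would look better than it is.

Record limb and tail weakness now. If welfare permits, keep survivors beyond 750 days, since silent deposits seem to appear late. That evidence comes from primate donor blood and may not hold for mouse donors.

Fix half of each brain and spleen, and freeze the rest for your proteinase K blots. Fix cervical, thoracic and lumbar cord, freezing short pieces between. Run PrP immunohistochemistry on everything fixed, and grade vacuolation blind against your uninfected group.

Specific PrP anywhere means infected. Unexplained signs or excess lesions alone mean suspected disease. Otherwise negative mice without cord sections are indeterminate.

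Report one minus the filtered-to-unfiltered risk ratio, with confidence intervals, for blot-positive, all infected, and infected plus suspected mice. A decline across these suggests breakthrough in atypical form.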